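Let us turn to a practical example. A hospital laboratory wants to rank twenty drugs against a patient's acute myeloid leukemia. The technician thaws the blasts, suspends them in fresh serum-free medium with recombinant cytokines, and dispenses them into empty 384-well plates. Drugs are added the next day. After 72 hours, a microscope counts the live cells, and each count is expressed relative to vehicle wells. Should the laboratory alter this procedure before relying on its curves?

It can proceed as planned. You would worry about fresh serum-free medium if the blasts were landing on a stromal monolayer, because that combination can detach the layer and create clumps that defeat counting. There, you would suspend them in medium conditioned on stroma for three days, added as one third of the final volume. But these blasts go into empty wells, so there is no layer to detach. Keep the fresh medium, check vehicle viability and replicate agreement, and fit the curves in the ordinary way.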